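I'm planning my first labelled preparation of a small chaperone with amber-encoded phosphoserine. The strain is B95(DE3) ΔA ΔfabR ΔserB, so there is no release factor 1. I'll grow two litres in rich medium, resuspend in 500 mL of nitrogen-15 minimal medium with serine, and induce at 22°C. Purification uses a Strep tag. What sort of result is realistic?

Ask whether the thing you'll collect can be made in more than one way. If so, one way can largely shut down with little visible change. In plants, a mobile silencing RNA can still bleach leaves when its passage between cells is defective, probably by taking a detour through the sap.

Your detour is misreading. With nothing to terminate at amber, near-cognate tRNAs insert ordinary residues, and the Strep column collects those chains too. You'll probably get lots of clean protein and take it for phosphoprotein.

With your protocol and strain, up to nine molecules in ten may have no phosphate. Skip the resuspension. Start at 1:100 in complete labelled medium, induce during exponential growth, around OD600 0.6–0.8, and express at 37°C, cooling towards 25°C only if the chaperone is insoluble. Roughly 80–90% phosphorylation is achievable at 37°C, though your site may differ. Before buying label, try it unlabelled and run the product beside an unphosphorylated control on a Phos-tag gel.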